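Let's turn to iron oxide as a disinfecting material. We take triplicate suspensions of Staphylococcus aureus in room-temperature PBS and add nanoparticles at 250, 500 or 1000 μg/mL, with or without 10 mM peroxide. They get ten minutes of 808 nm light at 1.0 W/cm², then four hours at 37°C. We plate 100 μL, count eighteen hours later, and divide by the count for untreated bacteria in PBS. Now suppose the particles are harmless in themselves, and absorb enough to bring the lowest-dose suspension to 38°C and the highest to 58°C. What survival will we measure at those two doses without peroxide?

With harmless particles and no peroxide, your result depends on the heat the bacteria receive and how faithfully colonies report the survivors. Plate counting works best for freely dispersed cells, each giving one colony. S. aureus grows in clusters, and iron oxide tends to aggregate in PBS, so particles could gather live cells and carry them to the bottom during the four hours. To mimic 90% killing, however, they would have to remove nine tenths of the colony-forming units or merge them tenfold despite mixing. A modest loss is more plausible if you resuspend thoroughly and sample the whole suspension.

Familiar heat-killing figures also assume a liquid held at temperature, whereas yours starts at room temperature and warms under the beam. The lowest dose reaches only 38°C, which is comfortable for this organism. Particle surfaces will not be appreciably hotter, because heat escapes into water very quickly at this scale and irradiance. At 58°C, a tenfold reduction takes very roughly one to three minutes, depending on strain and growth state, but your suspension may spend only the last few minutes near that temperature. This limits the depth of killing, although the hot period would have to be very brief to prevent it. Four hours in PBS may permit some repair, but provides essentially no nutrients for regrowth.

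Expect about 100% survival at 250 μg/mL and a large fall at 1000 μg/mL, roughly to 1–10% of the untreated count. The high-dose figure is only an order-of-magnitude estimate: reaching 58°C just at the end could leave a few tens of percent, while an early plateau could leave less than 1%. That killing is photothermal and needs no peroxide.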